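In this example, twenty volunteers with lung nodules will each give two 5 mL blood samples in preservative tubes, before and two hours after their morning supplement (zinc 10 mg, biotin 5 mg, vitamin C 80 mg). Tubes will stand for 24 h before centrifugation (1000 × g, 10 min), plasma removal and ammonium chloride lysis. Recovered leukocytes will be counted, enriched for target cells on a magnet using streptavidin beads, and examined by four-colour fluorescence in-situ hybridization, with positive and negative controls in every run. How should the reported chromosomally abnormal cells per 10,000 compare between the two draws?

A 5 mg dose of biotin is enough to disturb some streptavidin-based plasma immunoassays, and the second draw falls near its peak. The question is how much of it reaches the beads.

Plasma biotin at two hours might be roughly 50 to 100 ng/mL. With about 3 mL of plasma, the tube then holds around 1 nmol, which could compete substantially if beads were added to whole blood. Here, however, the plasma is removed first, taking perhaps 90% of the free biotin. The remainder is diluted in a large volume of lysis buffer, which is discarded when the leukocytes are recovered. Biotin that entered red cells during the 24 h wait leaves with that lysate. Allowing a further reduction of roughly fiftyfold leaves a few picomoles, whereas a typical portion of streptavidin beads can bind tens to hundreds. The leukocytes occupy only microlitres and carry little free biotin themselves. Nearly all the binding sites will remain available, so enrichment should work equally well for both draws.

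Nothing in the supplement would alter the cells' chromosome copy numbers within two hours, and these doses of zinc and vitamin C should not affect hybridization on washed, fixed cells. Individual pairs will differ somewhat because rare cells are being counted, but without a consistent direction.

The reported abnormal cells per 10,000 should be essentially the same before and after the supplement.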